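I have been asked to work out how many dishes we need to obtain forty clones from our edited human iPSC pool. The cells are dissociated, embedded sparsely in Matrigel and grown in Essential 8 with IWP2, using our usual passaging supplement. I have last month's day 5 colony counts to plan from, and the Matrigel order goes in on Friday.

Those counts probably understate the possible yield. Our supplement is just Y-27632, which leaves many isolated cells dying in gel, and Essential 8 has no albumin. Before sizing the order, I will reseed with 1% (w/v) serum albumin plus 10 µM Y-27632, keeping IWP2. Survival should roughly match 10% CloneR. Results vary between laboratories, so I will check each additive alone, the pair and CloneR in triplicate. Then I can divide forty by the new colonies per dish, allowing extra for unedited clones and picking losses.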